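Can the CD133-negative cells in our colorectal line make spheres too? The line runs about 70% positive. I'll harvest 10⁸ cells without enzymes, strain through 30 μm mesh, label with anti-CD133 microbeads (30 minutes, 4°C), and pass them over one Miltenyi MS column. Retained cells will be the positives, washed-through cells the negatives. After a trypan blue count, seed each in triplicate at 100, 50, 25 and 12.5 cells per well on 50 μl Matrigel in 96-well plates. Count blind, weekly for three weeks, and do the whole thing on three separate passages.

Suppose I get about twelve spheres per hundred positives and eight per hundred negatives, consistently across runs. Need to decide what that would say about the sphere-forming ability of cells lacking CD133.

Could the magnetic procedure itself shape the counts? Cold labelling with small beads is fairly gentle, and both fractions go through it. What matters far more is which cells end up in each tube.

An MS column holds about 10⁷ labelled cells, and I would be loading about 7 × 10⁷. Once it saturates, roughly 6 × 10⁷ positives will wash through with the 3 × 10⁷ true negatives. My "negative" fraction would be about two-thirds positive, barely different from the unsorted line.

At twelve spheres per hundred positives, the roughly 67 positives in every hundred flow-through cells would make eight spheres. That is the entire count, even if true negatives make none. Capacity is approximate, so I can't conclude that they make none, either. Blind counting and three passages won't help, because each run repeats the same overload.

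I should load no more than about 10⁷ total cells per MS column, which is ample for these plates, then pass the flow-through over an LD depletion column to catch dim cells. Sorting by FACS would also work. Either way, I need to check both fractions by flow cytometry before seeding. With 2% residual positives, contamination would explain only about 0.24 spheres per hundred cells.

As planned, twelve versus eight would not show that CD133-negative cells form spheres. Overflowing positives could account for all eight, so the separation has to be fixed first.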